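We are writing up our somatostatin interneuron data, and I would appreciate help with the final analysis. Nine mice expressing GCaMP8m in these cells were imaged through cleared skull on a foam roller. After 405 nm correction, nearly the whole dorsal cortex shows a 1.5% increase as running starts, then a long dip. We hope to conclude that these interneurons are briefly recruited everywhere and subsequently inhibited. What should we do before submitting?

Your priority is a cohort expressing only GFP in somatostatin cells. Through cleared skull, shifts in light absorption by blood can generate both of your phases without a calcium indicator, and such signals can reach a few percent. Correction at 405 nm may miss them because that wavelength samples tissue differently.

1. Match the new cohort's surgery, optics, and roller, and select bouts with comparable speeds.

2. Put both cohorts through the same correction and compute ΔF/F = (F − F0)/F0, using resting fluorescence as F0.

3. Inspect the GFP traces during both the increase and the dip. Flat traces would support your correction. Evidence of its failure comes from one laboratory, so this test matters.

4. Subtract GFP from GCaMP by region, bootstrapping mice and then bouts. Brightness differs between cohorts, so trust only clear differences.

5. Confirm the result with two-photon imaging of somata. For further widefield work, use glass, which largely eliminates the fast artifact but retains the slow one.

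If you submit sooner, describe the fluorescence and say that the interneurons' contribution remains unresolved.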